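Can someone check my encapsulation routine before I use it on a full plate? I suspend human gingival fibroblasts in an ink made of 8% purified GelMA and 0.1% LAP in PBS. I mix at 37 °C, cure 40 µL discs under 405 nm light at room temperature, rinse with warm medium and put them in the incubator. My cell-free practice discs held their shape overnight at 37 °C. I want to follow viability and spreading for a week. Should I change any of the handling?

**Best answer:** Your routine is fine. Handling needs to change when an ink contains a small toxic comonomer such as dimethylacrylamide, which can remain largely unreacted after a short cure and is much more harmful to warm cells. Those gels should be cured and washed at about 4 °C before incubation.

Your ink contains only purified GelMA, LAP and buffer, so there is no such monomer to guard against. Chilling could also stiffen your discs. Keep the room-temperature cure and warm rinse, and check viability and spreading on days 0, 1 and 7.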